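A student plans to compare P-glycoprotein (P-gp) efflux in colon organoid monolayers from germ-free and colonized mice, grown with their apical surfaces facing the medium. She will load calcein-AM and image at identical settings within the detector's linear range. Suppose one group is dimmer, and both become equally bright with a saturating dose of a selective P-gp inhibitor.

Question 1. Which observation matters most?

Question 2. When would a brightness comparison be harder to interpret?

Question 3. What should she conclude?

Answer 1. The gap disappears when P-gp is blocked. Because the detector is in its linear range, that equality is real, and the original gap depends on P-gp.

Answer 2. Brightness can mislead when groups differ in loading or in the esterase cleavage that makes calcein-AM fluorescent, or when apical-in organoids pump into their own lumen. Her monolayers pump into the medium and match under inhibition.

Answer 3. She should take the usual reading and report that the dimmer group has more P-gp efflux.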